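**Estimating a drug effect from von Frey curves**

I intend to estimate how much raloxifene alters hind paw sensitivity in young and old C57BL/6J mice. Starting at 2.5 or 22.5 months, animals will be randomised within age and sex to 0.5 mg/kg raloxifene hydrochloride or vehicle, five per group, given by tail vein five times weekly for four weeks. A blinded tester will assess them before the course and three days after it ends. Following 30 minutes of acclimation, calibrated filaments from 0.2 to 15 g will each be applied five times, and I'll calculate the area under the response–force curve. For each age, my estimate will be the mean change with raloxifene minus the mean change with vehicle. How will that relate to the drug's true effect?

Your estimate should be an essentially unbiased, though imprecise, measure of raloxifene's effect at each age, for this regimen and at three days after the last dose.

Twenty rounds of restraint and tail vein injection could certainly shift withdrawal responses through stress, soreness or habituation. However, the vehicle mice receive the same handling, injections and repeat testing, so that shift appears in both mean changes and is removed when you subtract one from the other. This holds even if old mice react to handling more than young mice do, because each age has its own controls. To bias the estimate, the procedure would have to affect the arms differently or drive responses to the floor or ceiling of the test. Neither is likely with a low dose in a matched vehicle, three days of recovery and filaments spanning 0.2 to 15 g. Randomisation and blinding protect against biased allocation and scoring.

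The remaining gap between your estimate and the truth is mainly sampling error. With five mice per group, the 95% confidence interval will extend roughly 1.5 standard deviations of the individual changes on either side, or about one if you combine the sexes to give ten per arm. Report that interval, treating the mouse as the unit. If you plot withdrawal frequency against force, a positive difference means that raloxifene increased sensitivity, and a negative one means that it reduced it.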